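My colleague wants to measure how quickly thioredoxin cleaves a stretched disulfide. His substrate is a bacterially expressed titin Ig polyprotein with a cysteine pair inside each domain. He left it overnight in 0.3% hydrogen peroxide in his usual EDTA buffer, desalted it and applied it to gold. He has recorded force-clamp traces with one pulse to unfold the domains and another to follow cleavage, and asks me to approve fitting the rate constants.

Before fitting, he should check that the enzyme had anything to cut. Peroxide alone tends to leave buried pairs reduced, and extending the incubation by days helps little. First-pulse steps near 26 nm indicate domains without a bond. Each enclosed residue should remove about 0.4 nm of contour length, so he can identify shortened unfolding steps and divide their number by the total. That count needs a pulse sufficient to open the potentially stronger reduced domains.

If long steps dominate, I recommend remaking the substrate with copper. He should remove any reductant and the EDTA, which would capture the catalyst, then incubate overnight with 1 mM CuCl₂ and 0.3% peroxide. If a cold aliquot converts poorly, he should use room temperature. Next, 20 mM TCEP for 30–60 minutes on ice will reopen the terminal anchors and leave protected disulfides intact. Gel filtration must follow, because leftover TCEP could cleave bonds exposed by pulling.

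The recipe has a narrow evidence base, so he should repeat the count and check for aggregation and mass changes.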